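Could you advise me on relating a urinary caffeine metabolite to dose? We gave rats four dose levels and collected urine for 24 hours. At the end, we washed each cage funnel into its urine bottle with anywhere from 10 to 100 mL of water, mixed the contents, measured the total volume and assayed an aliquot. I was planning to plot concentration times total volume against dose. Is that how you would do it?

Yes, go ahead. Multiplying by volume can weaken a dose relationship when the samples are neat, full-day urine from rats kept alike, since there may be little dilution to correct and the volume adds its own error. Your bottles, however, received very different quantities of wash water. That is pure dilution, and multiplication undoes it.

Multiply each aliquot's concentration by its bottle's total volume, including the wash, and fit those amounts against dose. If you dosed per kilogram and body weights differ, also try amount per kilogram.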